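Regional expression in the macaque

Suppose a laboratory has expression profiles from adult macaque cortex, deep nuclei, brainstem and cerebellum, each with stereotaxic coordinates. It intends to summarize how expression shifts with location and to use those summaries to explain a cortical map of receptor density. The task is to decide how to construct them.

Fit the gradients twice, once on all structures and once on cortex, and compare them. Use partial least squares with expression predicting coordinates, identical processing and three components each. Average cortical scores and receptor density within matching parcels, then regress density on each set of three. Simply discarding noncortical tissue changes the gene weights, and in the adult human Allen atlas it weakens the gradients' account of myelination, aerobic glycolysis and the first principal component of expression. That benefit of whole-brain fitting is not established for macaques or receptor maps, so let the variance explained choose the fit.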